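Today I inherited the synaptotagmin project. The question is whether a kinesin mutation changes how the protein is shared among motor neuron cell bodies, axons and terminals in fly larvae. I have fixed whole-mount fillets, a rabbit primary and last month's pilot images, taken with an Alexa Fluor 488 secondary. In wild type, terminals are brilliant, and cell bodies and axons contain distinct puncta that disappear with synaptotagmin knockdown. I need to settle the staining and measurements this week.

My default is a conjugated secondary, whose weakness is that it can miss a sparse pool in transit. Terminals might fill despite poor transport, while axons and cell bodies look empty in both genotypes. I could then call the mutant normal without ever having seen the affected pool. If those compartments were blank in wild type, I would need a biotinylated secondary, avidin-biotin-peroxidase and fluorescent tyramide.

But the pilot already shows puncta in both places, and their disappearance after knockdown tells me they are synaptotagmin. Every pool I care about is visible, so I have room to see a loss. Tyramide would add background, make intensity nonlinear and blur the puncta I want to count. I will keep the conjugated secondary and work as follows.

1. I will permeabilize and block mutant and wild-type fillets together, including knockdown and no-primary samples to track background in this batch.
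2. I will apply the primary overnight at 4°C at the pilot's dilution, then wash thoroughly.
3. I will add the same Alexa Fluor 488 secondary under the pilot's conditions, wash in the dark and mount in antifade.
4. I will collect confocal stacks from matching segments. Terminals will get their own settings to avoid saturation, but each compartment's settings will stay fixed across genotypes.
5. With filenames coded, I will measure background-subtracted intensity in cell bodies, axons and terminals separately, and count puncta per length of nerve.
6. I will average within each larva and compare genotypes using larvae as replicates.

If the mutant looks like wild type, I can report that with its confidence interval, knowing that the stain could see all three compartments. There is nothing extra to order.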